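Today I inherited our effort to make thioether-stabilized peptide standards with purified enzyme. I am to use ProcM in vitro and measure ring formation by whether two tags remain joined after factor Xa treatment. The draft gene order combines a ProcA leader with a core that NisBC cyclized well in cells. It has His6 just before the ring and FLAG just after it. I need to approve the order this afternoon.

The leader has been updated, but ProcM will also encounter those tags as part of its substrate. Success with NisBC does not tell me that it will tolerate acidic, highly charged FLAG, and a failure could send me off repurifying perfectly good enzyme. I will order a version with the more neutral HA as my first choice. The precedent is thin and comes from cells, so I will run FLAG beside it. For each, I will calculate digested signal as a percentage of mock-digested signal and compare it with an enzyme-free reaction.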